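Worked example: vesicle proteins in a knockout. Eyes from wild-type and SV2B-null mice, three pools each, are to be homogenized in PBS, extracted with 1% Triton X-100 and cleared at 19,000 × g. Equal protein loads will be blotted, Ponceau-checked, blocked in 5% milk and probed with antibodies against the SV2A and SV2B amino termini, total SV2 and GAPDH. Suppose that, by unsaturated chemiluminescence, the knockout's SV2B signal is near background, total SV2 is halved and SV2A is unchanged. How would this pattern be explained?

An antibody against total SV2 recognises an epitope shared by the isoforms, so its signal combines SV2A, SV2B and any SV2C. In the eye these come mainly from the retina, where SV2B is prominent at ribbon synapses. Removing it should lower the total by its share unless another isoform rises.

One concern is incomplete recovery of these membrane proteins in Triton. To create the pattern, however, recovery would have to fall about twofold specifically in the knockout while sparing the closely related SV2A. Unchanged SV2A argues against that, and also against a smaller retinal contribution to the extracts or wholesale loss of synapses.

Another is that whole-eye extracts average over many terminals. A rise in SV2A confined to a small population could go unnoticed, which limits conclusions about individual synapses but does not alter the bulk result.

The pattern is best explained by loss of SV2B itself, with no detectable compensatory increase in SV2A. The remaining total signal is probably mostly SV2A, with perhaps a little SV2C. SV2B thus accounts for roughly half of the wild-type SV2 immunoreactivity, and about half of the protein if the shared antibody detects the isoforms equally.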